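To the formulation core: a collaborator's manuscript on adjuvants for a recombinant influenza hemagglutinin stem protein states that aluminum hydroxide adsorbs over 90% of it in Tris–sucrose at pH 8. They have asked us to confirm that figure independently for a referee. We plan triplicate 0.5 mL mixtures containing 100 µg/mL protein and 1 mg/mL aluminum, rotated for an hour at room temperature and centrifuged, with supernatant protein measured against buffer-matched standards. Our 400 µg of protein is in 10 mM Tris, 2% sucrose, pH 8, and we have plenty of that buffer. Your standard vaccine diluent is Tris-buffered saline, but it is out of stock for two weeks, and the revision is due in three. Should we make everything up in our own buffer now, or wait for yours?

The case for waiting is that a standard diluent makes results comparable with other work. But Tris-buffered saline is a general choice for isotonic vaccine formulations, and the claim you are checking concerns Tris and sucrose at pH 8. Saline, typically about 150 mM NaCl, screens the electrostatic attraction that often drives adsorption to aluminum hydroxide. A lower figure in it would not refute the manuscript, and a higher one would not confirm the stated condition.

Could your own buffer give a misleading result? Aluminum hydroxide adjuvant typically has a point of zero charge around 11, so it remains positive at pH 8. Tris does not compete for the surface as phosphate does, and 2% sucrose adds too little density or viscosity to hinder pelleting. Although 10 mM Tris is a modest buffer, pH 8 is close to its pKa, where it works best. Low salt could make some proteins precipitate and mimic adsorption, but yours is already held in this buffer, and diluting it introduces no new solvent condition. Using the same buffer composition doesn't compromise independence either, since the mixtures and measurements will be your own.

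Material and sensitivity also look adequate. Each mixture takes 50 µg, so triplicates use 150 µg and leave 250 µg for standards and other needs. At 90% adsorption, the supernatant would contain 10 µg/mL, within the range of a typical low-range protein assay, and your matched standards account for background from Tris and sucrose. An hour of mixing at 0.1 mg protein per mg aluminum is an ordinary incubation at a modest load.

Waiting would use two of your three weeks to test a different formulation. Make everything up in your own buffer now and run it as planned. I am highly confident that this is the right test of their figure.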